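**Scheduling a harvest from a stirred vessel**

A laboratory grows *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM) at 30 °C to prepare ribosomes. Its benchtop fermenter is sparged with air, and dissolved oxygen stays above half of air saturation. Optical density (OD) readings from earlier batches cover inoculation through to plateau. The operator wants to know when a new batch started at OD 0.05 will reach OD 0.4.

Most people would first fit an exponential to the earlier readings and calculate the time from it. Here that is the right approach.

Extra preparation is called for when this yeast is grown strictly without oxygen. It then relies on hopanoids, needs no sterol supplement, and can achieve approximately its aerobic rate in EMM at 37 °C. Because anaerobic results in EMM are inconsistent across laboratories, with no established explanation, such work begins with a local pilot following an anaerobic preculture in the same medium. Yeast extract with supplements, or buffered and supplemented yeast nitrogen base, provides a tested substitute if needed.

This fermenter receives air, and its probe shows that oxygen remains plentiful. The cells can make their usual membrane lipids throughout the run. The operator should therefore keep the medium and starter routine and calculate as usual.

1. Subtract the medium blank from each reading, and correct for any dilution used to keep samples within the photometer's linear range.
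2. Plot ln(OD) against time for each earlier batch.
3. Select the straight region, leaving out the lag and the approach to plateau. Confirm that it extends through OD 0.4.
4. Fit its slope, μ. The doubling time is ln(2)/μ.
5. Estimate the lag as the time at which the fitted line crosses the starting value of ln(OD).
6. Calculate the harvest time as lag + ln(0.4/0.05)/μ.

An eightfold increase takes three doublings, so the harvest is due three doubling times after the lag ends. The spread among earlier batches indicates how much leeway to allow. A routine reading about one doubling before the predicted time lets the operator adjust for small differences in the inoculum and have the centrifuge cold and ready.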